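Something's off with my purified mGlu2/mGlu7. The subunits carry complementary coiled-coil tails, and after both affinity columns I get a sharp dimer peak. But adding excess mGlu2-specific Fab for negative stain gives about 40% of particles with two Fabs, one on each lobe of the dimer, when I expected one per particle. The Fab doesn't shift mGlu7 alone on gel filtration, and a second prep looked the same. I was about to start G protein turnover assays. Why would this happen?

Most likely, those particles are mGlu2 homodimers. One Fab on each lobe means two copies of the epitope, and your mGlu7 control argues against cross-reaction. Homodimers and heterodimers are nearly the same size, so a sharp peak won't distinguish them. With incomplete Fab occupancy, 40% could even be an underestimate.

The tails don't guarantee pairing, because mGlu subunits dimerise through their own extracellular domains and become disulfide linked in the ER. GABA-B-type tails mainly control which pairs reach the surface, and whole-cell extraction recovers the retained ones too. Excess mGlu2 homodimer probably then survives the mGlu7 affinity step by sticking to the resin or through insufficient washing. Alternatively, it may ride along with mGlu7-containing dimers through unpaired tails or aggregation.

To check, pass a Fab-free aliquot over fresh resin for the mGlu7 tag, keeping well below capacity, and blot the fractions for both subunits. Finding mGlu2 without mGlu7 in the flow-through, and fewer two-Fab particles in the eluate, confirms it. Run mGlu2 alone over that resin too. If it appears in the eluate, the resin or tag is at fault, while a clean result favours association between dimers. If the recaptured material is 1:1 and still binds two Fabs, check class averages and image mGlu7 with excess Fab, since gel filtration can miss weak binding.

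For the next prep, start with about one part mGlu2 DNA or virus to three parts mGlu7, wash with at least 20 column volumes containing detergent and 300 to 500 mM NaCl, and discard the peak's leading edge. If contamination persists, change the mGlu7 tag or elute by cleaving a protease site unique to that subunit.

Hold the turnover assays until the two-Fab count is down to a few percent. Homodimeric mGlu2 couples well to Gi and could supply much of your signal. When you start, run both homodimers alongside so you can estimate what any remaining contamination contributes.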